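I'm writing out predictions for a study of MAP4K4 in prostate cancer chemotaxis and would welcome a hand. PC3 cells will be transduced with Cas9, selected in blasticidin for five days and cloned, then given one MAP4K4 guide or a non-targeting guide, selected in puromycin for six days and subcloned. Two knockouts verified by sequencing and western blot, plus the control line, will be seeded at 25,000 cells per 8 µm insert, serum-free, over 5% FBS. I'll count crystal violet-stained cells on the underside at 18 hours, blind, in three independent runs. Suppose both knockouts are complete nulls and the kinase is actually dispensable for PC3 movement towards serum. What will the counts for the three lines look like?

If the kinase is dispensable, losing it contributes nothing to the counts, so I'm looking for anything else that could separate these lines.

My first thought is clonal variation, because PC3 cultures are heterogeneous and single cells picked from them can found lines with quite different motility. Here, though, the Cas9 cells are cloned before the guides go in. Taking all three lines to come from that one founder, most of the original diversity has already been removed. Subclones can still drift over the following weeks, so I'd allow modest, even repeatable, offsets. But to imitate a convincing requirement, say a halving of migration, both knockouts would have to drift far in the same direction, or the control would have to be an outlier. That is possible, but it isn't my expectation for recently separated sister lines.

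Next I consider the single guide, since both knockouts could share an off-target cut. That would require efficient cutting at a second site, disruption of enough copies to matter, and a role for that site in chemotaxis. With a reasonably specific guide, I think that combination is unlikely. Cas9 expression, transduction and both antibiotic selections are shared with the control, so they give me no reason to predict a knockout-specific deficit.

Could growth differences distort the counts? Eighteen hours is less than a typical PC3 doubling, and the cells start without serum, so small differences in growth rate would barely register.

I'd therefore predict broadly similar numbers of stained cells on the underside for all three lines, with both knockouts near the control and no substantial reduction common to both. Absolute counts will vary between runs, and individual lines may sit somewhat high or low. If a large shared deficit did appear, I'd test it by restoring guide-resistant MAP4K4, which under your assumption would fail to rescue it.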